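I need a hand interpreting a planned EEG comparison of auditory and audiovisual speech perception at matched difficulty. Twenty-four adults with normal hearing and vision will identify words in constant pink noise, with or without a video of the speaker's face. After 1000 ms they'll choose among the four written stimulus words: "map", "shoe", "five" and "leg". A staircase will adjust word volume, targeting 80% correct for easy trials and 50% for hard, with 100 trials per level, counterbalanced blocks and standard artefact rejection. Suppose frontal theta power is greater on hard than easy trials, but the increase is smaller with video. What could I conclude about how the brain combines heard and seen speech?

The interpretation depends on the staircase being able to reach both targets with the face visible. It controls only the sound, so accuracy with video cannot be driven much below what someone achieves by lipreading alone. Lipreading unrestricted speech is hard, but you have four known words that look very different. "Map" starts with closed lips, "shoe" with rounded, protruding lips, "five" with the teeth on the lower lip, and "leg" with an open mouth and a tongue movement.

Chance is 25%, and merely recognising one word and guessing among the other three gives 50%. With a clear video and repeated exposure, I would expect most participants to exceed 80% with no sound at all. The hard audiovisual staircase will therefore keep lowering the volume until it reaches its limit, while accuracy stays well above target. The easy staircase may well do the same. Your two video conditions could then both be essentially silent lipreading, with little difference in difficulty, while the auditory conditions really do differ between 80% and 50%. Counterbalancing and artefact rejection won't correct that.

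Frontal theta tends to rise with effort, uncertainty and errors, so this alone would produce a smaller hard-minus-easy increase with video. You couldn't conclude from that result that combining heard and seen speech reduces effort, or say anything specific about integration. The likeliest reading is that the difficulty manipulation failed with video.

Before recording EEG, pilot the words with video and noise only, allowing for practice. Then switch to words that look alike on the lips, such as "bat", "pat" and "mat", or use a much larger set or a degraded video, until visual-only accuracy is comfortably below 50%. Keep a visual-only condition in the experiment, and confirm that each staircase settles at its target with the speech still contributing.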